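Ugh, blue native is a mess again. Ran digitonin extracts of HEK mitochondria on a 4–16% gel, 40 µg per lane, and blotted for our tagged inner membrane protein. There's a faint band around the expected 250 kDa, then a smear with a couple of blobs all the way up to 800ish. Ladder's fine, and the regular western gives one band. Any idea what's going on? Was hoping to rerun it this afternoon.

My best bet is incomplete solubilization, leaving your complex in variably sized patches of lipid and neighboring proteins. The clean ladder and single denaturing band argue against a bad gel or degradation.

This afternoon, take fresh 40 µg aliquots of mitochondria and try 4, 6 and 8 g digitonin per g protein. In 20 µL, that's 0.8, 1.2 and 1.6%. Add a fourth sample in 1% DDM. Use 20 mM Bis-Tris pH 7, 50 mM NaCl and 10% glycerol, leave on ice for 20 minutes, and spin cold at 20,000 g for 30 minutes, or 100,000 g for 15 if you can. Stay well clear of the pellet, add G-250 to a quarter of the detergent concentration, and load 10 and 20 µg of each.

Here's how I'd read the result:

- If the 250 kDa band strengthens with more digitonin, detergent was limiting. Keep the lowest ratio that gives a sharp band.
- If only the lighter loads look clean, you're overloading or carrying over salt. Load less and wash the mitochondria in extraction buffer without detergent first. Viscous extracts also need Benzonase with 2 mM magnesium.
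- If the blobs sharpen in digitonin but collapse in DDM, they may be real larger assemblies, which are common in the inner membrane. Blot for a known partner.
- If your protein smears everywhere while native complexes look sharp, suspect overexpression or the tag. Lower the expression next time, then try moving the tag.

Before you start, check any stained lane or membrane from the last run. Crisp respiratory complex bands would point toward your protein rather than the extraction. On the new blot, SDHA makes a good control, giving a tight complex II band.

If your digitonin stock is cloudy, heat it to 95 °C until clear and cool it before use. Also switch to light blue cathode buffer a third of the way through, since excess dye competes with protein for the PVDF.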